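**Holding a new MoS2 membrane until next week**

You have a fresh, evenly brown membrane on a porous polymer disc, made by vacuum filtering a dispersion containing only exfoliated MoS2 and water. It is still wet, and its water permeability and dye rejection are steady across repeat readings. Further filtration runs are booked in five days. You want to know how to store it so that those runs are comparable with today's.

Readings like these arise as water travels through hydrated gaps between stacked sheets while the dye is held back. Comparable readings next week depend on preserving those gaps.

Storage does need an extra step when a coating is built by alternately dipping polysulfone/sulfonated polysulfone in a polycation and MoS2. Those electrostatically assembled films can float off if they have never dried, so they receive 10 minutes at 60 °C before immersion. They tolerate this because the polycation acts as a spacer.

Your membrane was vacuum filtered from MoS2 alone. It has no dipped polycation layers to secure and no spacer to hold the sheets apart. Drying would restack it irreversibly and lower its permeability, so ordinary wet storage is correct.

Lower the disc gently, coated side up, into a covered dish of deionized water. Keep it submerged, and keep its surface wet when remounting it. Next week, repeat the measurements with the same pressure and feed, calculate permeability as volume/(area × time × pressure), and compare steady-state rejection with today's value.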